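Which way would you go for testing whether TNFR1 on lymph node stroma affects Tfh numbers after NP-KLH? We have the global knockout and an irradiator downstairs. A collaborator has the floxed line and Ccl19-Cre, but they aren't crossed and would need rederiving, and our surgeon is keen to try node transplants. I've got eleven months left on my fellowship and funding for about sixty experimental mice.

I'd make bone marrow chimeras now and have your surgeon pilot node transplants alongside. Rederivation, two generations of crosses and aging would consume nearly all eleven months, so Ccl19-Cre is a follow-up for your collaborator.

The main catch is that TNFR1 knockouts lack mature follicular dendritic cell networks and organized follicles, and wild-type marrow won't repair that. Fewer Tfh cells could therefore reflect abnormal architecture rather than signaling during the response.

I'd divide the mice this way:

- Use 24 for reciprocal chimeras, with six in each of the four donor and host combinations, to separate host from hematopoietic effects.
- Keep 16 to repeat the key comparison of wild-type marrow into knockout and wild-type hosts.
- Allow 12 for the transplant pilot and eight for donors and losses.

For B6 mice, two doses of about 5.5 Gy, three to four hours apart, followed by five million marrow cells is typical, subject to your irradiator's calibration. Use CD45 congenics and check T and B cell chimerism at eight weeks. At ten weeks, inject 10 to 20 µg NP-KLH in alum into the hock, then harvest on day seven or eight. That gives you a first answer by month four and a repeat by month eight.

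Count CXCR5-high, PD-1-high, Bcl6-positive CD4 cells, excluding Foxp3-positive cells, alongside NP-binding germinal center B cells. Report both frequencies and absolute numbers, since a smaller node alone can look like a Tfh defect. Use the opposite node as a baseline and save tissue for CD21/35 staining.

Before interpreting Tfh numbers, check that draining nodes swell similarly over that baseline in every group. Irradiation combined with a host deficiency can impair lymphocyte trapping, though that is only a possibility for TNFR1. If swelling differs, even frequencies won't settle the stromal question, so put some repeat mice toward unimmunized chimeras and immunized, unirradiated mice of both genotypes.

Chimeras only implicate radioresistant cells, including endothelium. Transplants localize the effect to the node and avoid irradiation, but graft success varies. Put knockout and wild-type nodes in opposite popliteal fossae of the same wild-type recipient, wait about eight weeks, and confirm drainage with dye. If the grafts take reliably and the chimeras show a clear host effect, I'd spend the repeat allocation on those paired transplants.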